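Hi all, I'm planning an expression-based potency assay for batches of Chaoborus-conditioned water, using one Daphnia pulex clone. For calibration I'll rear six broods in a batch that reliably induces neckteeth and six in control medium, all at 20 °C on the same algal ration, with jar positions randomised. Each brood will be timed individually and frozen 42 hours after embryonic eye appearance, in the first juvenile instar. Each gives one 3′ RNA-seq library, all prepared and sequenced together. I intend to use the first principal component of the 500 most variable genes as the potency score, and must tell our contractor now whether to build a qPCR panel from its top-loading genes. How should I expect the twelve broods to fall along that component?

The twelve broods share a clone, temperature and ration, and the first component will follow whatever coordinated variation is largest among them, regardless of treatment. Randomised jars and a single library run make position and processing unlikely drivers. An inactive batch is also unlikely, since this one reliably induces neckteeth.

However, equal hours since eye appearance need not mean equal physiological age. Eye pigment develops gradually, so the starting point has some slack, and broods can drift further over 42 hours. By then the animals should be well into an instar lasting only about a day and preparing for the next moult. Cuticle proteins, chitin enzymes and proteases rise and fall steeply across the whole epidermis during that preparation, so an offset of an hour or two could move hundreds of genes together. Pooling siblings will not average this away, because they develop nearly in step.

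Against that, neckteeth arise from a small patch of tissue, diluted in whole animals, and much of the inducing signal acts before this sampling time. There may be a systemic response, but I expect it to be smaller than the moult programme, which selecting the 500 most variable genes will favour. If conditioned water also shifts developmental speed, the groups could partly separate, but the score would then respond to anything that hastens or delays moulting.

I therefore expect treated and control broods to be intermingled along the first component, ordered mainly by position in the moult cycle, with any treatment signal on a later component. I put this at roughly three chances in four, as a forecast from the biology. The contractor should be told not to build the panel from those loadings. When the libraries arrive, the one check is to inspect the component with treatment labels attached, seeing whether the groups overlap and moult genes dominate its extremes, before treating it as a measure of potency.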